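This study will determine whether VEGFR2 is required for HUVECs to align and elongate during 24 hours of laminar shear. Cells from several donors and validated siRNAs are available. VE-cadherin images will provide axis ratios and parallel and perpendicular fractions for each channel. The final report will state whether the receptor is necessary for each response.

We will estimate the knockdown effect separately in M199 and EBM-2, matching donor, serum (2%) and shear (15 dyn/cm²), and test the medium-by-knockdown interaction on channel summaries. EBM-2 alone could make VEGFR2 seem dispensable, because depleted cells still align and elongate there, whereas both responses suffer in M199. Phosphorylation will not count as evidence of necessity, since it also occurs in EBM-2. Tie-2 knockdown will serve as the positive control in both media. Because prior evidence is limited, we will report confidence intervals and restrict each conclusion to its medium.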